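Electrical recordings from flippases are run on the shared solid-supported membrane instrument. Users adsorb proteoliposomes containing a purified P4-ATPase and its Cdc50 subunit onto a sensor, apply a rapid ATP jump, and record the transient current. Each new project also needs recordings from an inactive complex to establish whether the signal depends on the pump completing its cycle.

1. Choose the glutamate-to-glutamine dephosphorylation mutant, because Drs2p E342Q retains its partner and purifies normally.
2. Expect possible losses with phosphorylation-site mutants. Drs2p D560N greatly lowers expression of both subunits, and a sensor short of protein is quiet regardless of catalysis.
3. Compare both subunits' yields per litre with wild type, because the evidence covers only one yeast complex, qualitatively.
4. Use the aspartate mutant when phosphorylation itself must be excluded, since the glutamate mutant should still undergo it. Divide your usual culture volume by its measured relative yield.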